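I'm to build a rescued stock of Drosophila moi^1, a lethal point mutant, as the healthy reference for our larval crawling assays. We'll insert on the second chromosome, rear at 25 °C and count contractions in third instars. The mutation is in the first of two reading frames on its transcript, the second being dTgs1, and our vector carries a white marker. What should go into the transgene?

The mutation is named for one protein, but it sits in something that two proteins depend on. Damage to a shared part often reaches all its users, while the named one takes the blame. Legionella is like that: delete the export adaptor IcmS, and cells entering stationary phase also lose a core piece of the secretion machine, so even cargo that needs no adaptor appears to.

My shared part is the message. An intact dTgs1 frame tells me nothing about how much protein gets made. That has to be measured, and for moi^1 it's about half, possibly through altered RNA stability or translation. If I put back only moi, I'll get living larvae that contract too seldom. I'd be calling that normal, and impaired animals could pass beside them.

So both coding sequences go in, intact and naturally arranged, as a genomic fragment under the tubulin promoter, which is known to rescue. I'll run replicate dTgs1 blots on controls, mutants and rescued larvae before the mutants die, normalising to a loading control and then to control animals. Finally, I'll compare contractions with background-matched wild type and score the wings of every emerging adult before discarding any.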